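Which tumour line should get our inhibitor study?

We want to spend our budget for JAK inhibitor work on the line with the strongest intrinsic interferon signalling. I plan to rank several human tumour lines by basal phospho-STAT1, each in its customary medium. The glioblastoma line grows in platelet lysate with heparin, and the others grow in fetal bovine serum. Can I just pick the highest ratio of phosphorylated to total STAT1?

That ranking could select a medium instead of a line. Unstimulated DBTRG-05MG glioblastoma cells have more phosphorylated STAT1, STAT2 and IRF3 in platelet lysate with heparin than in 10% fetal bovine serum, even with only 2.5% lysate. Your glioblastoma line may well behave similarly.

Grow the whole panel in 10% serum without lysate or heparin. Use glioblastoma stock that has never seen lysate, or first confirm that your switched cells have a baseline as low as such stock. Award the inhibitor study on the ranking you get in serum.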